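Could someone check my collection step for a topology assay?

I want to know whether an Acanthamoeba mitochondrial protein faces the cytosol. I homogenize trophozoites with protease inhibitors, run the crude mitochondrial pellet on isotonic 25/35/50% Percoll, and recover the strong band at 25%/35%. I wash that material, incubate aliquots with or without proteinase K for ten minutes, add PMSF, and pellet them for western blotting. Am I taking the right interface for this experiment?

Best answer: You are, and you can carry on as planned. The choice of interface becomes an issue when mitochondria meet proteinase K before they enter the gradient. They can then band at 35%/50% while still intact, apparently because digestion frees them from light membrane fragments that act as floats.

In your workflow, the gradient is finished before the enzyme goes in. You are loading untreated mitochondria, which belong at 25%/35%, just where you see your band. The only later spin is a pelleting step in ordinary buffer, which recovers them whether or not they have become slightly denser.

Take about 2 mL of the band, add 12 mL of isotonic buffer, and spin for 10 minutes at 15,000 g. Make sure the inhibitors are washed away before digestion. On the blot, include the usual controls: an exposed outer-membrane protein should be cleaved, an intermembrane-space protein should survive, and a detergent-treated aliquot should show that your target can be digested once it is accessible.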